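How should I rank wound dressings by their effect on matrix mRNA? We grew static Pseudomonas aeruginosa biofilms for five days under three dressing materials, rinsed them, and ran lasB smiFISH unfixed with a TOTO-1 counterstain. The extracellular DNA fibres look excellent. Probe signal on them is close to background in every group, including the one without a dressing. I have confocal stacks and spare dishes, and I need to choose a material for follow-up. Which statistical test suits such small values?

Repeat the staining with a partial DNase I digestion before you rank anything. Matrix RNA is bound to extracellular DNA (eDNA), probably as hybrids, and probes can barely reach it on intact fibres. Your groups could contain very different amounts and still all look blank.

1. Gently rinse the spare biofilms, leaving them unfixed and unpermeabilised.
2. Incubate parallel dishes with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, in 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2.
3. Rinse once in nuclease-free water, then equilibrate for 15 minutes at 22°C in fresh 40% formamide in 1× SSC.
4. Apply 100 µL of hybridisation mix containing primary probes pre-annealed to fluorescent FLAP oligonucleotides. Seal and leave overnight in the dark at 37°C.
5. Wash gently, stain for 15 minutes with 2 µM TOTO-1, and image with contrast set on fibres rather than dead cells.

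The dose matters most. Assess probe intensity, fibre continuity and the Manders coefficient (thresholded probe intensity in eDNA-positive pixels divided by total thresholded probe intensity). Take the lowest dose that clearly labels unbroken fibres, usually 0.05 to 0.1 mg/mL. Expect a severalfold gain, although fibres start fragmenting near the top of that range. Keep the undigested dish as a structural reference.

Digest your scrambled-probe, FLAP-only and lasB knockout controls identically, since they would be blank regardless if left intact. Sense probes check for binding to exposed DNA, and ssrA probes should label cells but not fibres.

Then compare dressings using one enzyme batch, dose and incubation time, with independent cultures as replicates. Your ranking will describe accessible lasB RNA in a partly digested matrix. Evidence for this approach is narrow, so confirm that fibres survive under each material.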